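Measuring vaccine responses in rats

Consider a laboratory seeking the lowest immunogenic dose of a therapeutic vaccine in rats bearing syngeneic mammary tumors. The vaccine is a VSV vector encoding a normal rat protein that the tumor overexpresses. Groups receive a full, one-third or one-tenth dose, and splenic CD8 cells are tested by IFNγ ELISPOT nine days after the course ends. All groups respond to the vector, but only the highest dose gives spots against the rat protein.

These data show which dose gives an early response, but they cannot establish the minimum immunogenic dose. In tumor-bearing mice, CD8 responses to a VSV-encoded self-antigen can increase between days 10 and 30, when antiviral kinetics would predict decline. A reduced dose may therefore appear inactive and later prove positive. The evidence is narrow, and the timing in rats must be measured directly.

Assign animals at every dose to harvests 10 and 30 days after the last injection, and base the decision on the later one. At each date, include irrelevant-antigen vector controls matched for dose and any other treatment. Begin early enough for controls to survive, and record losses, which can inflate late means.

Test purified CD8 cells against antigen peptides, a vector peptide, the mammary tumor and an unrelated tumor. Retain the original plating density and add a lower one in case wells become crowded. Net spots per million equal (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. A dose is immunogenic if its antigen-specific response exceeds the same-day control. Marginal but increasing counts call for a later sample.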